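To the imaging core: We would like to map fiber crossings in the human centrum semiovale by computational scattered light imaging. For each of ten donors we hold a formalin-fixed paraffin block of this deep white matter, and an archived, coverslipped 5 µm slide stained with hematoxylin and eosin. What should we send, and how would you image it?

Your slides have lost their embedding medium, and a change of medium can alter the refractive index differences that produce scattering. This costs information where the signal is marginal. Gray matter orientations, for example, are measurable in paraffin, probably thanks to added contrast, but vanish on dewaxing and only partly return with staining.

Your target is entirely white matter, however, which remains measurable through these stages. Send the archived slides as they are.

We will clean the glass, illuminate at about 45°, and take a full rotation in 10° steps at constant exposure. After diffuser correction, each pair of opposed intensity peaks gives one fiber direction, and pixels with several pairs will mark your crossings.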